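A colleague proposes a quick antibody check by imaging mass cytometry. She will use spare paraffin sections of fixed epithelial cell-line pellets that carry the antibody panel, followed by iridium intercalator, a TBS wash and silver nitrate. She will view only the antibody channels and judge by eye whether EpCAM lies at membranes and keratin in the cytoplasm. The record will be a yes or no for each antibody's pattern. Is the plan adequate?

Antibody channels show their expected patterns in pellet sections stained with both iridium and silver. That staining sequence does produce flakes containing the two metals, which matters when someone takes silver as the sample outline, reads every iridium spot as a nucleus, or interprets the correlation between them.

She will be looking only at antibody localisation, so none of her calls depends on either counterstain. There is no need to restain or run wash controls for this purpose. She should image the spare sections and score the patterns as planned.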